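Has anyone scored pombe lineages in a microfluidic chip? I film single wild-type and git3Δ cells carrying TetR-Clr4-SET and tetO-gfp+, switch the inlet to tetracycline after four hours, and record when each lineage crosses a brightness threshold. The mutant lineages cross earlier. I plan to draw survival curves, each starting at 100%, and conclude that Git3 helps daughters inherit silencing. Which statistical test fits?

Before choosing a test, examine those first four hours. Plot every cell's intensity against silenced wild-type, unsilenced and GFP-negative controls imaged identically. Unlike epe1Δ, git3Δ can be poorly silenced here before tetracycline, even though it lowers Epe1 and increases boundary spreading. Low glucose also weakens the baseline. Evidence is sparse, so your movies are the check. Partly silenced cells may cross early regardless of memory, and starting both curves at 100% only hides that difference. Compare curves if the baselines match. If they don't, report impaired initial silencing, with inheritance undetermined.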